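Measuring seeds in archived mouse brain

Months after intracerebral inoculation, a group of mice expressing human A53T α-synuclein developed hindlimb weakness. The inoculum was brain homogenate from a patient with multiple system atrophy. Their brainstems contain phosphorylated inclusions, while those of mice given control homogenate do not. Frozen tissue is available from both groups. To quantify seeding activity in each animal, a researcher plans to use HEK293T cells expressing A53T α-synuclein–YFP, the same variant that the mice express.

A reporter chosen to match its seed can fail when it meets a slowly propagating brain strain, perhaps because cell division dilutes aggregates faster than they form. The concern applies to E46K fibrils passaged in E46K mice, for which the reporter should carry A53T as well as E46K to speed aggregation.

In this case, the seeds derive from multiple system atrophy and propagate readily in dividing cells expressing the A53T reporter. The planned line is both compatible and fast, so the researcher should use it. Adding E46K would be harmful, because that mutation blocks these seeds.

Prepare extracts from both groups in the same way, and apply equal amounts to replicate wells. Image the cells about four days later, and express each result as total aggregate fluorescence divided by the number of cells. Compare the affected animals with the background from control-inoculated brains in the same line. The inclusion-positive tissue provides the routine confirmation that the assay is working, and each animal's activity can then be reported relative to that background.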